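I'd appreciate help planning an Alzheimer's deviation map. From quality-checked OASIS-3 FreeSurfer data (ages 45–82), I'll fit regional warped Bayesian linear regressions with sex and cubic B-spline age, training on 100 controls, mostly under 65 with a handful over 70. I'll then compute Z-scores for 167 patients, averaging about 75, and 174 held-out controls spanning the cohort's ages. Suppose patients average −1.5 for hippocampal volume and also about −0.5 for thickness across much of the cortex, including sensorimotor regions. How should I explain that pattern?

The obvious reading is hippocampal atrophy plus mild, widespread cortical thinning from Alzheimer's disease.

However, your patients sit where the model has almost no training data. A spline supported by a handful of people over 70 can flatten or drift back toward its prior, underestimating normal late-life thinning. Healthy 75-year-olds would then score negative too, and an offset of half a standard deviation is quite plausible. The sensorimotor involvement adds to that suspicion, since those regions thin with age but are relatively spared until late in Alzheimer's.

Plot the held-out controls' Z-scores against age, and compare patients with controls of the same age, because the overall control mean could hide the problem. If older controls also average near −0.5, the diffuse pattern is model error. If they center on zero, it belongs to the patients. Ideally, refit with many more older controls in training.

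The hippocampal deficit should hold, though its size may change. The cortex-wide thinning cannot be attributed to disease until it survives that age-matched comparison.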